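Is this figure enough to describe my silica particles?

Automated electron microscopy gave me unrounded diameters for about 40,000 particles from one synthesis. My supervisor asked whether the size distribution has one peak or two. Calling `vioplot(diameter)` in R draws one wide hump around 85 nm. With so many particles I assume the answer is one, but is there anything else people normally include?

Include Hartigan's dip test, because that hump cannot settle the question. At its defaults, `vioplot` can merge two equally common sizes roughly 2.5 within-group standard deviations apart, even with a particle count like yours. It probably smooths away the valley between them.

Run `diptest::dip.test(diameter)` and treat a small p-value as evidence against a single peak, whatever the violin shows. Then look for the valley with `DataVisualizations::MDplot` and a histogram with narrow bins, ignoring tiny wiggles. You can also superimpose a normal curve, using the median as its centre and IQR/1.349 as its spread. If your data are flatter on top, that hints at a mixture.

Should nothing turn up, simulate 40,000 diameters from one group and from two groups 2 to 3 standard deviations apart, testing each setting about 100 times. Unequal groups will generally be harder to find. Tell your supervisor there is "no evidence of multimodality", along with the functions you used and the separation they could detect. Closer size classes could still be present.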